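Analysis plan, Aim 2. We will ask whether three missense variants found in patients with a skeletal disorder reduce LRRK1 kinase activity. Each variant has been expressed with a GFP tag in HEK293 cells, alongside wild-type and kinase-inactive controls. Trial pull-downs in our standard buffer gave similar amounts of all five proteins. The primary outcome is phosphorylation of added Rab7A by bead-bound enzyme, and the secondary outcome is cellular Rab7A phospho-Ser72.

Primary samples will be lysed in 0.3% CHAPS and washed without Triton X-100. Lysis in 1% Triton recovers LRRK1 normally but depresses its activity, which could leave wild type too close to background for us to resolve partial defects. Both CHAPS and 1% digitonin keep activity nearer that of recombinant enzyme, and CHAPS is cheaper.

Reactions will contain 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate and run for 30 minutes at 30 °C. We will calculate specific activity as (phospho-Rab7A / total Rab7A) / LRRK1 signal and report it relative to wild type, with the inactive control defining background.

Because evidence for the detergent effect is limited, we will first lyse matched wild-type dishes in each detergent and assay the pull-downs beside recombinant LRRK1. Good recovery with activity far below that benchmark will trigger a buffer review before any variant is classified.

The secondary outcome will use separate dishes lysed in Triton, since the milder detergents extract only about half as much Rab7A. Raw cellular signals will be compared only within one detergent.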